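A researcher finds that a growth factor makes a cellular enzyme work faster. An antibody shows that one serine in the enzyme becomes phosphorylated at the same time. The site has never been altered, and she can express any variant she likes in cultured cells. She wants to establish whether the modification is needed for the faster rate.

Question 1. What would most people try first?

They would substitute alanine. However, if that inactivates the enzyme, the response disappears whatever the phosphate does.

Question 2. What should she build?

She should make glutamine and alanine variants together. At phospholipase D1 Ser-505, alanine reportedly eliminates resting activity, so the functional, non-phosphorylatable S505Q is preferred. That lone example cannot predict her site.

Question 3. How should she choose?

She should ignore side-chain resemblance and assay unstimulated cells at matched expression, keeping a variant only if (variant − empty vector)/(wild type − empty vector) is near one.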